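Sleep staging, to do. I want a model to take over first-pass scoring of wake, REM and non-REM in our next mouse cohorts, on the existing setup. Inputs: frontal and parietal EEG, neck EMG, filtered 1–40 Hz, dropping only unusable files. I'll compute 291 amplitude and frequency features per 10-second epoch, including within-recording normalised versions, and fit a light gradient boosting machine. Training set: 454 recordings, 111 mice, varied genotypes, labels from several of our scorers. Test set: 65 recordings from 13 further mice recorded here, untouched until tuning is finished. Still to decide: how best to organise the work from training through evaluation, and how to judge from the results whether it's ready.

You have ample data: if recordings last about a day, that is roughly four million epochs and 5 GB of features, manageable on a workstation. The model may learn your equipment's and scorers' quirks, but these would matter mainly if you exported it. Your next cohorts use the same setup, so an in-house test measures what you need.

REM is the tighter constraint, at roughly 5–10% of epochs. Examples are plentiful, but a model could miss them all and still exceed 90% accuracy, so judge each stage separately.

Go ahead as planned. Tune with five-fold cross-validation grouped by mouse, balancing genotypes and scorers, then freeze the pipeline and acceptance criteria and run the test once. Have a second scorer independently label a subset spanning all 13 mice. Report the confusion matrix, kappa and stage-specific precision and recall per mouse, plus errors in stage totals and bout lengths. Call it ready if it approaches your between-scorer agreement, roughly kappa 0.85–0.9 and REM F1 of 0.85 or better, with errors mostly at transitions and biases smaller than the effects you study. Then use it for first-pass scoring, reviewing low-confidence epochs and rechecking if the setup changes.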